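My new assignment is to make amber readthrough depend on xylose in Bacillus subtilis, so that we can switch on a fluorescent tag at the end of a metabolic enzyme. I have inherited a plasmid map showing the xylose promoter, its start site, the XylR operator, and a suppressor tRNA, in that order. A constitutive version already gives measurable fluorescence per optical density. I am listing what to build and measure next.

Fluorescence in this assay appears only when a mature, charged tRNA reads the stop between enzyme and tag. Turning on transcription is therefore only part of the job. On this map, the RNA starts with operator sequence, and such an extension can leave a suppressor inactive. If I simply trust RNase P to trim it, I could get dark cells at every xylose concentration and wrongly blame the promoter.

I will leave the operator where XylR needs it and follow it with a hammerhead ribozyme. The ribozyme's 5′ arm will pair with the first several tRNA bases, and the cut will fall directly before nucleotide one, with no intervening scar. A processable trailer and a terminator will complete the unit.

The support for this design is narrow and comes from E. coli, so I must check it in Bacillus. I will measure the inherited, active-ribozyme, and dead-ribozyme versions with and without xylose, alongside the constitutive strain. Rescue by the active ribozyme alone would show that cleavage matters. Adding a native leader is an untested idea, so I will not depend on it.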